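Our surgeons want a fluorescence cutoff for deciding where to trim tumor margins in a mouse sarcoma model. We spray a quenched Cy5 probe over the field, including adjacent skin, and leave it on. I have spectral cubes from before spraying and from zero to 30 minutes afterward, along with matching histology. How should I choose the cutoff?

Most people would threshold total Cy5, but intact probe glows too, so a puddle on healthy tissue could be marked for removal. Its spectrum may differ enough to separate it first. Take an intact reference from skin immediately after spraying and an activated reference from tumor at peak, subtracting autofluorescence from each. Unmix with both, plus tissue and stage, using nonnegative weights. Then choose your cutoff against histology using only activated signal. The benefit is unproven, so compare margins with and without the intact component. If the spectra match, use one dye spectrum, baseline subtraction and an inhibitor control.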